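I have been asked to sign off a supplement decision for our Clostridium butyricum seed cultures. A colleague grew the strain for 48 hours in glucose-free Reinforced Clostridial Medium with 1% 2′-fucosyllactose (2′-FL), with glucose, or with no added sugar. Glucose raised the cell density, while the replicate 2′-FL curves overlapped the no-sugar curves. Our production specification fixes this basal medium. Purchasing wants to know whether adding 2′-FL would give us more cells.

A hasty verdict of "undetermined" would delay a decision these data already settle. I know this broth can conceal 2′-FL use that appears in yeast-Casitone medium. To call the strain incapable, I would want a second medium and residual sugar measurements, especially if it had a secreted GH95 fucosidase, or GH95 plus a fucosyllactose transporter.

But our medium is fixed, and yield in it is exactly what was measured. I will make the usual comparison with the no-sugar control, report "no growth benefit in the production medium", and advise against buying it.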